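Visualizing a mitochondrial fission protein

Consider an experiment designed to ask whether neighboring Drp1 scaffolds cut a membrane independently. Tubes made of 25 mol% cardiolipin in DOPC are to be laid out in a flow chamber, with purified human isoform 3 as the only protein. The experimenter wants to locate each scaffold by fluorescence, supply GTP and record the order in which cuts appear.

The most consequential choice is the label, and size is a poor guide to its safety. Coupling Alexa 488 maleimide to native cysteines effectively ends the stimulation of Drp1's GTPase by lipid, and should be avoided. Fusing GFP to either terminus can cut activity by more than half. Laboratories disagree about which terminus is preferable, so each preparation must be validated locally.

Validation uses the probe alone, since a mixture's unlabeled subunits could make a faulty one look healthy. First remove aggregates by centrifugation. Then use malachite green to follow phosphate release from 1 mM GTP by 1 µM protein at 37 °C, with and without liposomes (100 µM lipid, one quarter cardiolipin), treating wild type identically. Separately, expose tubes to the probe for ten minutes and rinse. An acceptable probe both remains bound and hydrolyzes GTP faster with lipid.

N-terminal mEGFP and BODIPY-FL iodoacetamide are candidates, while C-terminal mEGFP offers a working recipe. Having validated that fusion, mix 0.5 µM with 0.5 µM unlabeled Drp1 at 25 °C, assemble scaffolds in GMP-PNP and start severing with 1 mM GTP.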